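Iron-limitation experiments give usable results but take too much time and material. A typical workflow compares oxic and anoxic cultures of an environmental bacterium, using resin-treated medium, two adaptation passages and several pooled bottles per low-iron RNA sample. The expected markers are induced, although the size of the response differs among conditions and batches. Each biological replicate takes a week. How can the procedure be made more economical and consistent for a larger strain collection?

I'd aim for milder, controlled limitation, since severe starvation is probably why you need pooled bottles. Add a known amount of iron back to the resin-treated medium so that contamination no longer sets the dose. Try zero to 2 µM on a few representative strains, oxic and anoxic separately, and choose a level giving about half the replete yield with markers still induced.

Prepare one large medium batch, store it in acid-washed plastic, and run independent replicates in parallel, which saves the most time. Compare one adaptation passage with two, and drop the second if growth and induction agree. Harvest at a fixed point on each growth curve, just as it departs from the replete control, and include a reference strain in every batch.

For the collection, find each strain's dose in microplates and confirm with qPCR on two markers. A low-elution-volume RNA column and a library kit accepting 10 to 100 ng should then make one bottle enough.

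If batches still vary, try buffering the metals with about 100 µM EDTA and retitrating iron. For a quick screen, split an exponential culture and give half 100 to 200 µM dipyridyl for 30 minutes. That gives plenty of biomass, but measures acute shock and affects other metals. Expect some oxic versus anoxic difference to remain, because iron speciation and demand both change.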